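A marker can be found on every object you want and still appear on others. When astrocytes are sorted from mouse brain with the antibody ACSA-2, collecting everything stained brings in neuronal and blood vessel RNA, possibly because astrocyte membrane sticks to other material. Unless independent markers are checked, astrocytes get credit for those transcripts.

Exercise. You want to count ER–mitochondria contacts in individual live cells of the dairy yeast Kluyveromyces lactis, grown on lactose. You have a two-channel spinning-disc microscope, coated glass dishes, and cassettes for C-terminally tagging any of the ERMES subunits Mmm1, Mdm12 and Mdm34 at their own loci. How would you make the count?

Solution. Counting every punctum would be like collecting every stained event, with clusters outside contacts as the contaminants. In Saccharomyces cerevisiae, about a quarter of cells with tagged Mmm1 have foci unaccompanied by mitochondria or detectable partners, even when growth and averages seem ordinary. Their cause is unknown. If K. lactis makes them too, affected cells would be overcounted.

The astrocyte sort is improved by keeping bright events, but brightness isn't known to identify true Mmm1 contacts. Choose Mdm12 or Mdm34 instead, and give the second channel to a mitochondrial matrix marker. Cover whole cells in 0.2–0.3 µm steps, counting foci that border mitochondria in single slices. Since the species is different, also record how many fail this test. A suitable reporter should leave almost none.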